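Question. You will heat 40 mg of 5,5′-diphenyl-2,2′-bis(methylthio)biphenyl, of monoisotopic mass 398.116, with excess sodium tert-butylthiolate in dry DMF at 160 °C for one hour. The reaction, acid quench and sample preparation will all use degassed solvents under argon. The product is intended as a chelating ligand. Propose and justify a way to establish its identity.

Model answer. Air oxidation is the usual concern, but oxygen is excluded throughout. More important is the assumption that severe conditions will break only one kind of bond. Other susceptible groups may react, producing relatives that are mistaken for the target. An aryl azide intended solely for click coupling, for example, can also modify a reactive protein cysteine.

Here the vulnerable links join sulfur to the rings. Under these conditions, such a biaryl can lose one sulfur and close to a dibenzothiophene. Precedent is narrow, but this is the leading candidate. Being symmetrical and methyl-free, it could be recorded with one sulfur too many.

I would therefore count sulfurs before assigning oxidation state, using high-resolution mass spectrometry with soft ionization. The neutral masses are 370.085 for dithiol, 368.069 for disulfide and 336.097 for dibenzothiophene. A strongly deshielded bay proton, ortho to the biaryl bond and split by no more than about 2 Hz, would give early notice of closure. If fragmentation could explain the low mass, I would add sulfur analysis.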